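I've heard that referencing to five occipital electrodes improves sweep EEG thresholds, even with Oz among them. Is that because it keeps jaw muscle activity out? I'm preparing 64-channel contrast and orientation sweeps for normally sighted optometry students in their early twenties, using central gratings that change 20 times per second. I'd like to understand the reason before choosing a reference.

You will get higher z-scores and better within-session repeatability than with the whole-head average. The likely reason is that local subtraction removes proportionally more noise than response. Whether it chiefly avoids distant artifacts, such as jaw activity, or cancels shared posterior activity is unsettled.

Your choice doesn't depend on the answer. Including Oz merely rescales that channel, without reducing its z-score. Repair bad channels, subtract the mean of O1, O2, Oz, POz and Iz from every channel, and estimate both thresholds from individual electrodes, since those five waveforms now add to zero.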